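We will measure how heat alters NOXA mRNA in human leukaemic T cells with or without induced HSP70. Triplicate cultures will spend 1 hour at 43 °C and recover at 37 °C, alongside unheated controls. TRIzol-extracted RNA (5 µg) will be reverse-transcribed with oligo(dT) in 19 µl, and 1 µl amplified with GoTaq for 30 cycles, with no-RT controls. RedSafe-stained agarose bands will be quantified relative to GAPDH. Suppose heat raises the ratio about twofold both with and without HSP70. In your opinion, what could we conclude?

Let's follow a NOXA message. During the hour at 43 °C, the cell curtails much of its transcription and translation. During recovery, the message can accumulate through new synthesis or slower decay. Without HSP70, the cell may also start dying, so late harvests could favour survivors. Matched, early harvests before much death should keep that bias small.

Once in TRIzol, our message is preserved, and it then enters the PCR as part of roughly 260 ng of RNA equivalents, or tens of thousands of cells' worth. As rough estimates, we have millions of GAPDH templates and perhaps a hundred thousand of NOXA. Thirty doublings would multiply them a billionfold, more than the reaction can supply. GAPDH will probably plateau by the low twenties, and NOXA may well be levelling off too.

Does that matter for our comparison? A saturated GAPDH band looks steady whatever the input, so it cannot correct loading. Meanwhile, a threefold and a tenfold NOXA rise could both be compressed to about twofold. That could hide exactly the HSP70 effect we are seeking, and no-RT controls would not expose it.

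We could conclude that heat probably raises NOXA mRNA in both conditions and that HSP70 does not appear to abolish the rise. We could not conclude that the rise is truly twofold, that it is equal in both, or that HSP70 acts downstream of the mRNA. For that, we should run the same cDNA by qPCR with heat-stable references, or establish exponential-range cycle numbers separately for each gene.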